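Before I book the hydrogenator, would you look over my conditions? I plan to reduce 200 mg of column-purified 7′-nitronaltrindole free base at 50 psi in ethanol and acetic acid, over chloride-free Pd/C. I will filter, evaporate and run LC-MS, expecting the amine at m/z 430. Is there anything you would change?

Your conditions are fine. This substrate gives a monochlorinated amine when it is hydrogenated over Pd/C in HCl buffer, but making that byproduct requires a chlorine source. Your purified free base, solvent, acid and catalyst provide none, so there is no reason to change reductant or add a comparison run.

Purge the vessel, hydrogenate to completion, and keep the catalyst wet while filtering. Read the LC-MS as you normally would. Should an impurity appear two units above the amine without a chlorine isotope pattern, suspect over-reduction first. Book the hydrogenator and run it as planned.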